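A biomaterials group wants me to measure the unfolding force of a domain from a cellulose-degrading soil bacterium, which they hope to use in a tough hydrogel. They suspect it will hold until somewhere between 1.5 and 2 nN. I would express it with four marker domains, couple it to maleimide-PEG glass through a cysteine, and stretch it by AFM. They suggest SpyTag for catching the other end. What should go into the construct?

A trace tells me nothing about forces above the one at which its tether detached. My first concern, then, is getting the whole tether past the suspected unfolding range.

SpyTag sounds safest because it bonds covalently. Yet with GB1 and Cpe0147 C1 polyproteins on maleimide-thiol anchors, bench experience is that SpyTag/SpyCatcher reaches a lower maximum than the reversible Fgβ/SdrG pair, which tops 2 nN. Those setups differ in their proteins too, so I can't blame the pickup bond alone. My domain is a different one, which gives me a reason to check the reach of my own construct.

I'll run a pilot and set the force range from it, counting only single tethers with all four marker steps. For each I'll record the loading rate, which is retraction speed times the slope of force versus piezo displacement just before rupture. If the domain stays shut, the group gets a lower bound limited to the forces I reached. I'm ordering the gene with Fgβ and putting SdrG on the tip.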